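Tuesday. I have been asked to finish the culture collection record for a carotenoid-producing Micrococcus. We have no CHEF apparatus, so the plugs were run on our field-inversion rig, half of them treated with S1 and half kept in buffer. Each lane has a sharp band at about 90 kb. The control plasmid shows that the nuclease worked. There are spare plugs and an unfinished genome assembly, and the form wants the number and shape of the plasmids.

My instinct is to enter "one, linear", but what else would give this picture? A circle of about 90 kb could be stuck in the buffer-only well, then join the visible band once opened. Field inversion still sorts linear DNA by length, so I would see no extra band. The nuclease control cannot exclude that.

I need to tell the molecules apart by sequence. I will search the unplaced contigs for replication genes, test candidate circles by outward PCR and junction sequencing, and make a unique probe for each replicon. The transfer must cover both lanes and their wells. A probe that marks the well before S1 and the band afterward reveals a circle distinct from the plasmid that was already migrating.

"Linear" needs its own evidence, since some circles migrate untreated. I will choose an enzyme with one site well away from the supposed ends. Two shorter pieces mean linear, and one full-length piece means circular.

For now, the record gets "at least one plasmid, about 90 kb, possibly linear; co-migration not excluded."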